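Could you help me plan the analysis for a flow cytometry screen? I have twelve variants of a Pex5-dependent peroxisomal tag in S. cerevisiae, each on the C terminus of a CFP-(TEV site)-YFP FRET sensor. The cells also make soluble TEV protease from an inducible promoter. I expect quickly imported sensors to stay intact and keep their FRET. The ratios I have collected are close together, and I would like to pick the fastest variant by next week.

Book a confocal session before ranking anything. Whole-cell FRET falls wherever the sensor is cut, and import may give no shelter, since peroxisomes admit folded complexes and probably take in protease bound to the sensor. Variants with similar FRET could differ around tenfold in how much arrives uncut. The position of CFP preserves that information, because only cleavage before import leaves it outside.

1. Match sensor expression, then test no protease and a roughly hundredfold protease range.
2. Check that YFP always forms puncta and that CFP does so without protease.
3. Choose one induction level with measurable CFP in puncta and cytosol. Make peroxisome masks from directly excited YFP, then bleach YFP so that residual FRET cannot dim CFP.
4. Subtract background and divide mean peroxisomal CFP by mean cytosolic CFP to obtain B.
5. Rank by the approximate fraction imported first, f = Bv/(Bv + 1 − v), taking the peroxisomal volume fraction v as about 0.0085. Higher is better.

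Protease entry remains a likely explanation without direct proof, so retest your leading variants on the cargo you actually need.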